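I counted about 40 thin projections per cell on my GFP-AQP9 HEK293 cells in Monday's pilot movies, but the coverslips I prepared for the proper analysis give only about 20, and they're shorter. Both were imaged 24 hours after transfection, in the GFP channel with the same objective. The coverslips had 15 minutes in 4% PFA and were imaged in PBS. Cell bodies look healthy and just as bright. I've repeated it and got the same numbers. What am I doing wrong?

You're most likely losing the projections during fixation, and you may be doing nothing wrong. Thin projections on AQP9 cells are fragile, and PFA alone works slowly enough that they can retract or break while the cell body still looks perfect. Cold solutions, PBS rinses and a moment without liquid all make it worse, and AQP9 cells may be particularly sensitive to osmotic changes.

Gentler fixation may help, but check it against live cells before relying on it. Skip the initial rinse and fix for 10 to 15 minutes in fresh, methanol-free 4% PFA with 0.1 to 0.2% glutaraldehyde, warmed to 37 °C. Use a cytoskeleton buffer such as PHEM if you have it. Pipette slowly down the wall of the well and keep the cells covered throughout. An easy way is to add an equal volume of double-strength fixative to the medium, then replace it with normal strength after two minutes. Glutaraldehyde adds green autofluorescence, so quench with fresh 1 mg/ml sodium borohydride in PBS for about seven minutes, wash gently and image the same day.

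The other possibility is that the movies make projections easier to count. Movement reveals faint ones, and counting across frames includes some that were never present together. Recount a few single frames, and if you get about 20, that explains much of the gap. Also check that the pilot dishes and coverslips had the same coating, since attachment affects both number and length.

The quickest test is to image five to ten live cells on your usual coverslips, fix them on the stage and image the same cells again, using short z-stacks to allow for focus shifts. Do one with your current protocol and one with the new one. If projections vanish or shorten, it's the fixation. If you only have 20 beforehand, look at the substrate and counting. Test your control cells too, since unequal losses would distort the comparison.

If fixation still reduces counts or lengths in either group, analyse both from live snapshots at 37 °C, with short exposures and low light. Either way, use membrane-targeted GFP for the control, because soluble GFP shows thin projections poorly and would exaggerate the AQP9 effect. Check that it outlines the projections clearly and doesn't induce any itself.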